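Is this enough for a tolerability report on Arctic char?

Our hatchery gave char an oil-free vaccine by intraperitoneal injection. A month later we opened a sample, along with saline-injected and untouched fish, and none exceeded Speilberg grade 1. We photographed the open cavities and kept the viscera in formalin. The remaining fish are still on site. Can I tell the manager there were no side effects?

Most people read low Speilberg grades as a clean bill of health, but they establish only that adhesions were absent or minimal that day. The scale comes from salmon and includes pigment only at grades 5–6. Rainbow trout can have pigment without adhesions, even after oil-free vaccines. That evidence is limited and char may differ, so check your own material.

Go through the photographs, preferably with group labels hidden. Rate pigment and adhesions independently as none (0), single (1), moderate (2) or extensive (3), concentrating on fat below the needle entry. Section the stored viscera, using hematoxylin and eosin for inflammation and necrosis, and martius scarlet blue to show fibrin in red. Your controls matter, because injection alone can cause pigment and unvaccinated fish can have fibrin.

Photographs of opened fish cannot rule out fluid. Sample more char soon and again later, noting swollen bellies before cutting and fluid afterwards.

Give the manager affected/examined counts for each finding. Until then, write that adhesions were minimal and that pigment, fluid and microscopic lesions were not separately assessed.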